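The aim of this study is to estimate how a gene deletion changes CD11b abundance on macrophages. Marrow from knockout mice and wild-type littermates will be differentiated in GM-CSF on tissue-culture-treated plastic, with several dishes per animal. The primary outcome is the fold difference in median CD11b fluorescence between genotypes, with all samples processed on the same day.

Accutase exposure will be capped at ten minutes at room temperature, after which attached cells will be gently scraped and pooled with those released. Digesting at 37°C would reduce CD11b staining, and identical handling cannot guarantee equal losses in both genotypes.

Because this precaution rests on few replicates, companion dishes will receive EDTA on ice for 15 minutes before scraping. For each genotype, we will divide Accutase intensity by EDTA intensity within matched live gates. A shortfall from one exceeding replicate variation will prompt shorter digestion or EDTA harvesting throughout.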